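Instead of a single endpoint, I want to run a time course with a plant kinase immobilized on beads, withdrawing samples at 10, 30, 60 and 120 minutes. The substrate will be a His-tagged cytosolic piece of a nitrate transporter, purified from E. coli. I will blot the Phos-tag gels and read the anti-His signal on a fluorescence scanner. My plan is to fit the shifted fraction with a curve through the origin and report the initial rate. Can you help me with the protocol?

Check the purified substrate with alkaline phosphatase, and add a real time-zero sample instead of forcing the curve through the origin. A protein can be recovered from E. coli already phosphorylated without having any kinase domain, as a fragment of the channel KAT1 is. Should your transporter piece do the same, the fit would turn its starting shift into an apparent burst of activity and inflate the initial rate. The scanner cannot distinguish old phosphate from new.

1. Incubate matched aliquots with and without alkaline phosphatase. Resolve them on a Phos-tag gel, for which 50 µM Phos-tag acrylamide and 100 µM MnCl₂ is a reasonable recipe, and detect them as you will in the assay. Run an ordinary gel to check loading.

2. Look for a slow band that is replaced by the fast form. That indicates existing phosphate, and I would then treat the batch. What would talk me out of treatment is a single band that active phosphatase fails to move. With that result, use the protein as purified and skip to step 5.

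3. Treat with alkaline phosphatase for 6 hours at 37 °C in 50 mM Tris-HCl, pH 8.5, with 1 mM MgCl₂, and confirm that the fast form has increased.

4. Separate the substrate from the phosphatase, since carryover would lower your measured rate. One choice is to rebind it to Ni-NTA beads, wash, elute and dialyze.

5. Stop a sample at time zero, then collect your four later samples. Carry a reaction with kinase-free beads through the full 120 minutes. Keep both controls even after treatment, which may spare some phosphate.

6. Calculate f = slow / (slow + fast) for each lane, and subtract the time-zero value, f₀. Check that the kinase-free reaction stays near f₀.

7. Fit the early linear part of f − f₀ against time, sampling sooner if it is already bending by 10 minutes.

Report that slope multiplied by the substrate concentration as the initial rate, and state f₀ alongside it.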